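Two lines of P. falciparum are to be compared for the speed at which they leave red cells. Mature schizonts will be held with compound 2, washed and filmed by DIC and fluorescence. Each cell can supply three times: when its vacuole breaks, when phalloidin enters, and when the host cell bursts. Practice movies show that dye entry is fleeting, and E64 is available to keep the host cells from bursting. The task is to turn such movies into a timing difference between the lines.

Let P be the time from washout to poration. Host rupture occurs at R = P + g, where g is normally seconds. Since P is many minutes, R is a tight upper bound on P.

Under E64, the observed time is P + D, where D is any delay the drug causes. Treating E64 as a simple freeze assumes D = 0. Yet it can slow both vacuole rupture and poration, making D about as large as P and widening the spread. You would accept minutes of error to avoid seconds.

For lines A and B, the difference under E64 is (P_A − P_B) + (D_A − D_B). The delays cancel only if equal, which may fail when a gene acts through the drug's target. A real difference can then nearly disappear. It follows that both the kinetics and the recording window must come from E64-free cells.

1. Arrest both lines in 1 µM compound 2 for the same period, between 4 and 6 hours.
2. Start the clock on washing into 37°C medium containing phalloidin and no E64.
3. Start recording after a fixed interval of no more than about 4.5 minutes.
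4. Run a pilot to about 30 minutes, and fit the window to its distribution.
5. Identify vacuole rupture by an abrupt drop in DIC contrast as merozoites become distinct and mobile. Image quickly enough to catch P, or report R as its bound.
6. Include cells ruptured in the first frame as occurring by that time, because omitting them biases times upward. Give the fraction that never ruptures.
7. Confirm unusual morphology in schizonts never exposed to PKG inhibitors.
8. Use a separate E64 arm to ask whether poration occurs or a phenotype requires cysteine proteases.

Laboratories report mixed results, and support for masking is limited, so never just halve E64 timings. Check your system by testing whether A minus B changes with E64 across independent experiments.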